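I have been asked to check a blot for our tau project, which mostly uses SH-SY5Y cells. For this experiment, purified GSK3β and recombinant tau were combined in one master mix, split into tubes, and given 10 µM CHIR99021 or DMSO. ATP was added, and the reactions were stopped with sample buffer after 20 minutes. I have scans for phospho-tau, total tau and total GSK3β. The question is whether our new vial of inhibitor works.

These bands come from fixed amounts of enzyme and substrate pipetted into a tube. The enzyme transfers phosphate to tau, and CHIR99021 slows that reaction by competing with ATP.

Should I expect equal GSK3β across lanes? In living cells I could not require it, because CHIR99021 can lower the protein as well as inhibit it, as it does in SH-SY5Y cells at 10 µM for 24 hours. That loss can make a good batch look underloaded and raise the phospho-Ser9/total ratio without any extra phosphorylated protein.

These reactions, though, contain purified proteins from a single mix. There are no cells to make or remove GSK3β, so its band should match, and a weak one would point to pipetting, handling or transfer.

I will do the usual analysis. First I will confirm that GSK3β and total tau are comparable between lanes, and rerun any mismatched pair. Then I will divide phospho-tau by total tau and express the treated value relative to DMSO. A drop well beyond the scatter among DMSO replicates will show that the vial is active.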